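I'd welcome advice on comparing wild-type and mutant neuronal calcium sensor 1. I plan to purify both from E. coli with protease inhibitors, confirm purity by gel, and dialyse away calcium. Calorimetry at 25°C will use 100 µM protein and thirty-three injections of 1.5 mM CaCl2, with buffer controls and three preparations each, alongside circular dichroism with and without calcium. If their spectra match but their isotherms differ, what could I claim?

Calorimetry records the total heat of calcium binding, including any coupled folding and proton exchange. Far-UV circular dichroism reports average secondary structure, so a mutation can change an EF hand's energetics while leaving the spectrum essentially unchanged.

Because this protein binds calcium tightly, I would consider whether one variant simply retained more after dialysis, leaving fewer sites to titrate. However, calcium loading changes its spectrum. If both variants match without calcium and show the same clear shift on adding it, a large difference in starting occupancy is unlikely, particularly across three preparations.

You could then claim that the mutation alters the thermodynamics of calcium binding without detectably changing overall secondary structure in either state. A change in heat amplitude points to altered enthalpy, a change in curvature to altered affinity or cooperativity, and a shifted equivalence point to altered stoichiometry, given accurate protein concentrations. With three functional sites, report fitted constants as apparent values from titrations that reach baseline. These measurements would not identify the affected EF hand or establish identical tertiary structures.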